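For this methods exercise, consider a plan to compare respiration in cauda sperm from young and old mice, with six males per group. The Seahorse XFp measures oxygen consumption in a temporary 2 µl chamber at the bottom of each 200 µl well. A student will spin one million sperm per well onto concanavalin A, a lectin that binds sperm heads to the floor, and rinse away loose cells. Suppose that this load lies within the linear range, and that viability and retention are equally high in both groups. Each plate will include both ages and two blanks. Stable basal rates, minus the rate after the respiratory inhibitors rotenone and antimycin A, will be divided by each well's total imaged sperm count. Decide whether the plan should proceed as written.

The comparison works if the sperm being counted represent the sperm whose oxygen use is measured. Dead cells or unequal losses could break that link, but viability and retention are equally high. Oxygen depletion could compress a difference, but the load is within the linear range. Both ages share each plate, while the blanks and inhibitors account for background and nonmitochondrial consumption.

The small chamber deserves a closer look, because it holds just one percent of the well's volume. Freely swimming sperm would mostly lie outside it, and a difference in motility could then masquerade as a difference in respiration. Here, however, the heads are anchored to the floor and loose cells are rinsed away. From my knowledge of the instrument, the floor is about 11 square millimetres and the chamber about 0.2 millimetres high, so the chamber spans essentially the whole attached population. Tethering might alter energy demand, but both groups are measured under that same defined condition.

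That geometry does raise a question about the denominator. A million sperm on that floor have about 11 square micrometres each, whereas a mouse sperm head lying flat covers roughly 20, before allowing for its long tail. With high retention, heads must overlap or stand tightly packed. Respiration can remain linear under those conditions while image analysis merges neighbouring cells. A constant undercount would preserve the age ratio, though it would inflate the rates per sperm. An undercount that varies with clumping could distort the comparison itself. That is a risk, since I do not know how well your imaging resolves crowded heads, but equal loading and retention make it easy to detect.

I am fairly confident that the design is sound, and it should proceed with the assay unchanged. On the first plate, simply confirm that the imaged totals agree with the number loaded minus the number rinsed away, and use that difference as the denominator if the images fall short.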